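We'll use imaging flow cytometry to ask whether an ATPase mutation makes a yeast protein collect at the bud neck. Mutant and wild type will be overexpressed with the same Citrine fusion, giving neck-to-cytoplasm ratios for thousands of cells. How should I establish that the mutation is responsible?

Comparing identically tagged proteins is standard, but an overproduced mutant's location can depend on the tag while the wild type's doesn't. Counting more cells cannot exclude that. It's known from one ciliary kinase mutant, so test yours.

Retag both with unrelated, monomeric mCherry, keeping everything else fixed. Confirm wild-type activity, then compare all four at similar expression. If the colors disagree, neither is automatically right, so try staining untagged mutant alongside a deletion strain. Claim neck accumulation only if both tags show it or the untagged protein confirms it.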